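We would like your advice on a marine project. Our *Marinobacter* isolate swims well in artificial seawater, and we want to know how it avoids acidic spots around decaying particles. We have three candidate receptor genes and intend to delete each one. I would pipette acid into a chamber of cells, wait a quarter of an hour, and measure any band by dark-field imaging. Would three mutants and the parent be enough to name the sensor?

I would enlarge the panel and change the measurement. A bacterium that makes no band can be perfectly able to flee acid, as happens in *Helicobacter pylori* lacking TlpB. That species also has redundant acid receptors, so each single knockout still escapes. Your design could therefore blame the wrong gene and overlook the right ones. Assume both risks apply to your isolate, though its receptors may be quite different.

Here is the plan, with delivery settings borrowed from *H. pylori* as a starting point.

1. Build the three double deletions and the triple as well as the singles. Add a mutant that swims but cannot perform chemotaxis, to show what no response looks like.
2. Draw a grease ring on a glass-bottom dish and add 270 µl of actively swimming cells at OD600 0.3. Keep your own seawater medium and growth temperature.
3. Put 100 mM HCl in a microinjection needle and begin at 30 hPa. A Femtotip II then releases roughly 0.37 picoliters per minute, giving a tiny, continuous source. Adjust the pressure until the parent gives a clear response in seawater.
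4. Start a phase-contrast movie at 30 frames per second. Insert the needle after 4–10 seconds and continue for another 10–30 seconds. This early window is the most important change.
5. Take three to five movies of each mutant, side by side with the parent. Count swimming tracks in each six-frame block and express them as a fraction of the count before insertion.
6. Offer an attractant to any mutant that stays put near the acid. If it approaches the attractant, its steering works.

Name your sensors from the smallest set of deletions that leaves cells swimming beside the acid tip while the parent flees. If that set is a pair and both singles escape, report the two as redundant acid-escape receptors.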